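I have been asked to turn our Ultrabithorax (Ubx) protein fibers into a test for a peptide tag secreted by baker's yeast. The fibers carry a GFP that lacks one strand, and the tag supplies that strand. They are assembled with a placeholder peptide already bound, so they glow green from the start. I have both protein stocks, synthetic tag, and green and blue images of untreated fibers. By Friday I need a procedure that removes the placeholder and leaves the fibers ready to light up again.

An emptied GFP regains its glow only if peptide can reach the pocket, and that pocket is rimmed with negative residues. Ubx is positive, so the two appear to stick together as the acid is neutralized. I would instinctively use low salt to help repulsion expel the placeholder, but that could leave permanently dark fibers. **I need 1.0–1.25 M NaCl during both stripping and refolding** to screen the attraction. Half-molar salt is too weak, while 1.5 M leaves high background.

I will assemble 10–20 µm fibers from 10% fusion and 90% plain Ubx, to limit retained peptide and fluorescent oligomers. They will spend 10 minutes in each of four baths, all containing 50 mM Tris and 50 mM NaH2PO4.

1. I will strip at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. I will wash at pH 8.75 with the salt deliberately lowered to 0.3 M.
3. I will wash at pH 7.5 with 1.25 M NaCl, 10 mM 2-mercaptoethanol, 10 mM imidazole and 0.1% CHAPS, which helps clear SDS.
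4. I will repeat that wash with 20 mM imidazole.

The fibers then sit overnight at 25°C with 120 µM tag in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0.

The sticking is an inference, and the recipe rests on one sensor with few replicates. I will therefore try 0.5–1.5 M NaCl in 0.25 M steps, with and without tag. After normalizing green signal to diameter and blue dityrosine fluorescence, then to untreated fibers, I will keep the salt level with the best ratio between the groups. Two dark groups would call for more salt. Two bright groups would call for less salt, thinner fibers or less fusion. I still have to measure whether the fibers can be reused or detect the amounts yeast secrete.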